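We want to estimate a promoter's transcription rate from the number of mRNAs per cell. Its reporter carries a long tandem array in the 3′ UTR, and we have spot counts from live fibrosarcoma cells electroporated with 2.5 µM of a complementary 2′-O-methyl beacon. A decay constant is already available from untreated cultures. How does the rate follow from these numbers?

Transcripts made at rate k and degraded with rate constant d settle at N = k/d. Loading probe at concentration c introduces two factors: the fraction detected, f(c), and the fold change in abundance by time t, g(c,t). Ignoring false spots, the count is

S = f(c) × g(c,t) × k/d.

The obvious estimate, S × d, therefore contains both factors. FISH in loaded cells also contains g, so dividing matched spots by FISH spots cancels it. Excellent agreement says nothing about abundance.

Yet g can exceed one. Some lines accumulate extra mRNA and protein within a day at roughly 1.6 µM and above. Stabilization is plausible but unproven, and the effect at earlier times is uncertain. Fortunately, f tends to saturate sooner, near 0.4-0.8 µM.

Each factor thus needs its own measurement. Estimate f across 0.05-5 µM using coding-region FISH at five hours. Obtain g by quantitative RT-PCR relative to probe-free electroporation, at imaging time and 24 hours, and check protein by flow cytometry. Recount at the smallest concentration with saturated f and unchanged expression. Then k ≈ S × d/f.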